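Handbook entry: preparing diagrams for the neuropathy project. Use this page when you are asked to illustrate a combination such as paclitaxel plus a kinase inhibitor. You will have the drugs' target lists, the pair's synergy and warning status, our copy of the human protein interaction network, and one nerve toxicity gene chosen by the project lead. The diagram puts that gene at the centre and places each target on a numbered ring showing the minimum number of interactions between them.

1. Confirm what the rings stand for, because that settles the calculation. Distance is a poor guide to warning status among kinase inhibitor and taxane pairs: in most cancers, synergistic unflagged pairs are closer than antagonistic flagged ones to toxicity genes as well as disease genes. Propagation with enrichment is the tool for contrasting those groups. Here a ring stands only for a minimum number of interactions, which shortest paths give exactly.

2. Write down the network version and confidence threshold, since adding or removing edges can move a target to another ring.

3. Match every gene name to a network identifier, so that an outdated synonym does not drop a target from the picture.

4. Run one unweighted breadth-first search from the central gene. The edges are undirected, so a single search serves all the targets.

5. List disconnected targets beside the drawing, as they have no finite distance.

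6. Put every remaining target on the ring equal to its path length, draw a connecting route, and send the diagram to the project lead.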